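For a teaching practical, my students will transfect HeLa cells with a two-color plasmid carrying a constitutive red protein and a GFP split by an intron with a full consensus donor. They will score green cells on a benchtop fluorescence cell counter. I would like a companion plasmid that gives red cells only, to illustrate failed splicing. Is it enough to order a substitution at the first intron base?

Your counter calls a cell green once the combined output of its many plasmids passes a threshold, so inefficient splicing can suffice. Consensus flanks probably keep U1 pairing when either donor base is changed, so expect your proposed mutant to give plenty of green cells.

Order a plasmid with both of the first two intron bases changed. One donor change plus an altered flank should also work. Evidence across introns is thin, so before class, check that its green signal matches a red-only sample, running the parent at identical settings.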